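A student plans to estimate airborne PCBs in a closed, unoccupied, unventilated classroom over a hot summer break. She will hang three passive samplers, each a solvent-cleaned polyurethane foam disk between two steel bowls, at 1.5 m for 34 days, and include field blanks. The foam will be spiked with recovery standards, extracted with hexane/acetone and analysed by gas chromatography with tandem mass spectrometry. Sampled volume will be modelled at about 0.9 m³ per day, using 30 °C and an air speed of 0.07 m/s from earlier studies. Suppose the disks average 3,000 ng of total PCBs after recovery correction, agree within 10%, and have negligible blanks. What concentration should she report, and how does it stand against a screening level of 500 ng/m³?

She should report about 100 ng/m³, roughly one fifth of the 500 ng/m³ screening level. Each disk sampled an estimated 0.9 × 34 = 30.6 m³, and 3,000 ng divided by that volume is 98 ng/m³.

The main uncertainty is that the volume is modelled, so a pumped sampler might give a somewhat different figure. Agreement within 10% shows good precision but cannot check a sampling rate that all three disks share. However, the concentration would reach 500 ng/m³ only if each disk had sampled just 6 m³, or about 0.18 m³ per day. That requires a fivefold error, whereas modelled rates are typically good to roughly a factor of two. The assumed rate already reflects nearly still air, and diffusion continues even without a draught. Halving it would give only about 200 ng/m³.

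With negligible blanks and recovery already corrected, she can state that the room's 34-day average under these hot, closed conditions was well below the screening level.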